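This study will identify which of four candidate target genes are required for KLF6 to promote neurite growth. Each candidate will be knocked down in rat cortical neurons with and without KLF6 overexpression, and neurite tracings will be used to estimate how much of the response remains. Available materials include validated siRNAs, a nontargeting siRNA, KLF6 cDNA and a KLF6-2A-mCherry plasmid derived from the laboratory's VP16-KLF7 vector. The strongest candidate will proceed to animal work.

Every estimate will be divided by the growth that KLF6 produces, so that response must be intact. KLF6-2A-mCherry can forfeit roughly two thirds of it, regardless of how well VP16-KLF7 performs in the parent vector. Such a small denominator would make the ranking unstable. The study will therefore use untagged KLF6.

1. Wildtype KLF6, including its stop codon and without VP16, will be cloned under CMV. The same backbone carrying EBFP will provide the baseline.
2. Transfected cells will be marked by an independent EGFP plasmid at a reporter-to-test ratio of 1:4. Total DNA and siRNA will be constant across wells.
3. Neurons will come from at least three litters at about postnatal day 7, when lower basal growth makes the response easier to detect. Each litter will supply all conditions.
4. Immunostaining will verify raised KLF6 in EGFP-positive neurons. Poor overlap will prompt adjustment of the ratio before the main experiment.
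5. Cultures will be fixed at three days, and βIII-tubulin will be traced in at least 200 EGFP-positive neurons per condition.
6. For each litter and siRNA, gain will be calculated as mean KLF6 length minus mean EBFP length. Ranking will proceed only if there is a clear gain with nontargeting siRNA.
7. Dependence on each candidate will be estimated as 1 − (gain with candidate siRNA)/(gain with nontargeting siRNA). Candidates will be ranked on this value, with uncertainty assessed across litters and changes in baseline growth reported alongside it.

The loss with 2A is unexplained, and its size is only loosely established. Should later work require a linked marker, that construct will be run in parallel with untagged KLF6 and accepted only if (linked − control)/(untagged − control), calculated from mean lengths, approaches one. Fluorescence and immunoblots will not substitute for this test.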